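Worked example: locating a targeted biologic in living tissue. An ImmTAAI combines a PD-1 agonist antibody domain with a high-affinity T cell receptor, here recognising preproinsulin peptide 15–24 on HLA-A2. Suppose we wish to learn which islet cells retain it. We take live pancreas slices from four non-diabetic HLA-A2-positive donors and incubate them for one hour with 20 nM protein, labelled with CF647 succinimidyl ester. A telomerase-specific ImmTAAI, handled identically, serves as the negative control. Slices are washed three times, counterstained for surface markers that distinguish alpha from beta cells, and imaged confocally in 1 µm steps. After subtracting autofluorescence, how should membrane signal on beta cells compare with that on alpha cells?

Beta cells should show clearly more membrane signal than alpha cells, which should be close to the level seen with the telomerase control.

The TCR end determines where the protein stays. Both cell types carry HLA-A2, but beta cells make abundant preproinsulin and load peptide 15–24, from its signal sequence, onto that HLA. Alpha cells make essentially none. During the washes, the slowly dissociating TCR remains on its target while free protein is removed. The antibody end should contribute little, because PD-1 is mainly found on lymphocytes. Any one peptide occupies only a small share of a cell's HLA, so the beta cell signal may be modest and punctate.

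Could attaching the dye change this pattern? A succinimidyl ester reacts with accessible amines, mostly lysines, and some could lie near either binding site. At the usual few dyes per molecule, however, the modifications are spread over many positions, leaving most TCR binding surfaces intact. There is also plenty of margin. Taking an illustrative dissociation constant of 50 pM, 20 nM is 400 times higher, and even a tenfold loss of affinity would allow about 98% occupancy of accessible sites at equilibrium. Damage to the PD-1 end could reduce agonist potency, but that plays no part in which endocrine cell retains the protein. Nor is scattered labelling a plausible way to create specificity for alpha cells, and any general stickiness from the dye would also appear in the identically labelled control. Labelling might therefore dim the specific signal somewhat, but it should preserve the comparison.

Across the four donors, brightness may vary with HLA-A2 expression and peptide display, while the order should stay the same: targeted protein on beta cells is highest, with targeted protein on alpha cells and control protein on either cell type near background.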